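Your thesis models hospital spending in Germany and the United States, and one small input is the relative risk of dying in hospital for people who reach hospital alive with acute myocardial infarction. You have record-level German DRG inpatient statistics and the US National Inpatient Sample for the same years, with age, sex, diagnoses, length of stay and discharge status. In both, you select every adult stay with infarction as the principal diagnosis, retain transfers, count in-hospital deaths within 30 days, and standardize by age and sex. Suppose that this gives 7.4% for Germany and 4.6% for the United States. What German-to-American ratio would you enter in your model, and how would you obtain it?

Dividing 7.4 by 4.6 gives 1.61, but that compares inpatient stays, and I need people who arrive alive. Sampling error is negligible with this many records, and age and sex are already handled. What matters is who gets counted twice and who never gets counted.

A transferred patient contributes two stays but can die only once. If roughly 15% of German stays and 9% of American stays end in acute transfer, removing those from the denominators gives 8.7% and 5.1%, a ratio near 1.7. Those shares are my assumptions, but discharge status lets me calculate them. Much of this error cancels between countries.

The entrance to the hospital is less symmetrical. An American who arrives alive and dies in the emergency department before admission generally never enters the National Inpatient Sample. In Germany, a comparable patient receiving intensive treatment is usually billed as an inpatient, even if death comes within hours. Such patients are few, but they all belong in the numerator. With only about five American deaths per hundred patients, one more in the emergency department raises mortality by nearly a fifth. Allowing 0.5 to 1.5 per hundred gives about 5.5% to 6.5%, and ratios of roughly 1.6 to 1.35. Dropping first-day deaths from both countries would discard the very people I want to include, so I need emergency department records.

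Shorter American stays also leave less time to die in hospital. That would distort a comparison of 30-day survival, but my outcome is death in hospital, so I leave it alone. Differences in coding small infarctions could matter, though these files give me no defensible correction, and a minor input doesn't justify reconstructing diagnoses.

I would enter 1.45, a judgment estimate plausibly between 1.25 and 1.7. To obtain the final figure, I would remove stays ending in acute transfer from both denominators, add infarction deaths before admission from the Nationwide Emergency Department Sample, excluding identifiable deaths on arrival, to the American numerator and denominator, then restandardize. I am fairly sure those deaths lower the ratio, but less sure how far.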